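A cell biologist naturally assumes that a dish dosed with estradiol on Monday is testing the same treatment on Thursday. Yet breast cancer cells left in unchanged medium may barely respond, probably because their own secretions gather and blunt the hormone's effect. In any unrefreshed culture, the cells gradually add treatments of their own.

**Exercise.**

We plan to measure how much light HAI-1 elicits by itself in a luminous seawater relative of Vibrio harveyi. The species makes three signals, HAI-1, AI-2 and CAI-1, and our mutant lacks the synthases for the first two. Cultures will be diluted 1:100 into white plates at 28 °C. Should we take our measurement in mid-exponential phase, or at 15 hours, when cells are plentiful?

**Solution.** The wells, like the dish, keep everything that the cells secrete. HAI-1 corresponds to estradiol, and CAI-1 to the secretions. Here, however, the secreted substance should assist the added one, so a 15-hour reading could exaggerate what HAI-1 does alone.

Choose mid-exponential phase, and be ready for dim wells. At that stage in V. harveyi luxM luxS cells, HAI-1 can yield about a thousandth of the light that AI-2 yields, although it can double a low-dose AI-2 response. Reports are mixed even for that species, so this is only a suspicion for its relative. Confirm that the reagent works by testing 0.1 µM AI-2 with and without 0.1 µM HAI-1. Then reread the plate at 15 hours, counting CAI-1 as a possible contributor to any gain.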